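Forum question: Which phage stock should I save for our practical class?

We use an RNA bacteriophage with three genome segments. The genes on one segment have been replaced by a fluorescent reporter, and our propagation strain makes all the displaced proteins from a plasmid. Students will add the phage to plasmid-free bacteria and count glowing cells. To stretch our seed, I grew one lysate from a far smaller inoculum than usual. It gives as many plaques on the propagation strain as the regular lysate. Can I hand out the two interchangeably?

Best answer: A plaque reports only on the genes a phage needs in that particular lawn. Your plasmid covers everything the reporter segment used to encode, so a particle without that segment may plaque perfectly well and never light up a cell.

Inoculum size matters because a bacterium infected by one such particle releases more of the same. When several particles enter together, one can supply the segment another lacks. Your dilute culture had fewer chances for that rescue and more rounds of growth, so test it before sharing it.

1. Grow lysates at 0.1, 0.01, 0.001 and 0.0001 plaque-forming units per cell. Collect each when its own plaque count peaks, since activity can decline afterwards.
2. Measure the three segments in released particles by RT-qPCR. Use a primer across the junction between phage and reporter sequence, and remove plasmid DNA first.
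3. Calculate reporter copies divided by the mean copies of the two essential segments. If those two agree while the ratio drops, suspect loss of the reporter segment. Run replicates, because qPCR and plaque counts can wander by nearly half.
4. Look for new deletions in every segment by RT-PCR. Correct bands cannot tell you that each particle has a full set.
5. Add equal plaque-forming doses to plasmid-free bacteria and count fluorescent cells. Include dilute doses, because saturation makes good and poor lysates look alike.
6. Keep the lysate that performs best in that test, with the ratio and plaque count as supporting evidence. Plenty of RNA is no guarantee of active phage. Recheck whenever the seed or culture volume changes.

This reasoning comes from limited work on defective influenza particles, where segment loss was inferred from bulk RNA. Your phage may package its segments more strictly. A steady ratio and equal fluorescence across the series would show that your shortcut is harmless.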